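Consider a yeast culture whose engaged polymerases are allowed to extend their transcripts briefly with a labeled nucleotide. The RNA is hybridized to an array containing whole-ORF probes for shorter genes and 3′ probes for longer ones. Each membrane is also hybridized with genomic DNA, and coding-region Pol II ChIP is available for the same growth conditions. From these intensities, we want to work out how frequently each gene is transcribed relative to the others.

A quick ranking would place short genes too high, even with the jump between probe types removed. To see why, consider what produces a spot's intensity.

The signal is roughly active polymerase density multiplied by probe response and a labeling factor. Dividing by genomic DNA from the same membrane cancels probe response, so no further division by length is warranted. After normalizing and averaging replicates, we have, up to a constant:

log2 run-on = log2 active density + artifact(L, probe class).

Here L is ORF length. The artifact survives because genomic DNA never undergoes the run-on. It depends on probe class because label is skewed toward 3′ ends, possibly through polymerase movement. Since it also varies with L, one offset per class cannot cancel it.

Averaging genes of similar length gives the biological trend plus the artifact. ChIP lacks run-on labeling, so we assume that its slight decline represents the biological trend alone. The difference between the trends then estimates the artifact.

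To put them on one scale, convert both log2 datasets to z-scores over shared genes, retaining the run-on log2 mean and standard deviation (SD). Within each probe class, fit lowess curves against L for both assays, beginning with a 20% span and increasing it if they wobble. It follows that:

bias(L) = run-on curve(L) − ChIP curve(L)

corrected log2 rate = (run-on z − bias(L)) × SD + mean.

Raise 2 to this value and rank. Subtracting only smooth curves preserves individual differences without importing each gene's inactive polymerases from ChIP. The factor removed is 2^(bias × SD), so matching curves call for no adjustment.

The result should track ChIP's length trend without an added boundary step. Evidence is limited to one yeast platform, so test whether Spearman correlations with independent Pol II occupancy and H3K36me3 improve. Reading density as rate also requires uniform elongation speed, and double-stranded probes count antisense transcription too.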